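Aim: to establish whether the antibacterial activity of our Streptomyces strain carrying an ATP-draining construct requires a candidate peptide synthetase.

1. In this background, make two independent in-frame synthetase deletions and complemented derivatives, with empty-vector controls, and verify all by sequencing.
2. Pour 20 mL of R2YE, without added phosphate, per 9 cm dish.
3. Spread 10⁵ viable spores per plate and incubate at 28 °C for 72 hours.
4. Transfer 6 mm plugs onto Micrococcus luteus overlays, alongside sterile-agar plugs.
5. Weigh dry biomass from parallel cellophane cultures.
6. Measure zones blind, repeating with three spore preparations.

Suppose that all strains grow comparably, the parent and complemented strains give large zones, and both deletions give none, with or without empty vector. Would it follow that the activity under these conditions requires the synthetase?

The inference turns on whether anything besides loss of the synthetase could remove the zones in both mutants and then be reversed by complementation. A polar effect on neighbouring genes is unlikely with in-frame deletions, and rescue by the restored gene argues directly against it. Streptomyces chromosomes can acquire large rearrangements, but an unrelated lesion would have to arise twice and then be corrected by adding back the synthetase. The empty-vector controls exclude an effect of the vector or its integration.

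The ATP drain deserves particular thought, because a burdensome construct favours suppressors, and losing the drain could itself reduce antibiotic production. However, the complemented strains descend from the deletion strains and would inherit any such defect. Their large zones show that the background still supports activity. Comparable biomass also makes poor growth an implausible explanation. Growth on cellophane is not identical to growth on bare agar, but that difference is unlikely to conceal a defect large enough to abolish activity.

R2YE without added phosphate can favour several antibiotics, and Micrococcus luteus is sensitive to many of them. That would complicate matters if the deletions left residual zones, but you are supposing that they leave none. Sterile plugs exclude inhibition by the medium itself. The synthetase might act indirectly, for example by making a signal needed for production of another compound, yet the activity would still require it. Likewise, the mutants might become active later or on another medium, but your claim is confined to these conditions.

Yes, on those results I would conclude that the detectable activity against M. luteus requires the synthetase in this background, on this medium and at 72 hours. I am quite confident in that reading, since the risk of another explanation surviving both independent deletions and their complementation is small. It does not establish that the synthetase's product is itself the inhibitor, but your stated aim does not depend on that. Go ahead as planned.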